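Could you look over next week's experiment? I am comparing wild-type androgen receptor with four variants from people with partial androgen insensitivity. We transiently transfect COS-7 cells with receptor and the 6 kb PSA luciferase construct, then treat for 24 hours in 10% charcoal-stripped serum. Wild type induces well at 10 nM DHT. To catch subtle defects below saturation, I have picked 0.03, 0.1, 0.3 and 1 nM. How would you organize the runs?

Your doses stop at 1 nM, where the PSA promoter may give only 1- to 2-fold induction even with wild type. Despite tight DHT binding, nearly all its rise can come above that, so normal and defective receptors would look alike. Not every laboratory sees this, so first run wild type with vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM. Include a tandem-element reporter, which should respond well at 1 nM. Use that reporter for low-dose variant comparisons, then confirm important differences on PSA at doses where it responds.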